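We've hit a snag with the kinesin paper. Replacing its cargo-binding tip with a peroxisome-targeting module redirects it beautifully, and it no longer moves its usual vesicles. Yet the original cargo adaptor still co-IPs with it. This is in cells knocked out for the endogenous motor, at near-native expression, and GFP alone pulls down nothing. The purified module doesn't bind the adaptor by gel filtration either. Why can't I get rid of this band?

My best bet is that the adaptor binds a part of the motor you kept. Gel filtration only tested the new module, and an adaptor can remain bound without supporting transport. I'd consider three causes, in this order:

1. There is a second contact on the stalk or an associated subunit. If this is kinesin-1, suspect the light chains, which bind upstream of the tip and recruit many adaptors. Map the site, then disrupt it with point mutations that spare dimerization.

2. Another motor bridges the interaction. Your knockout leaves paralogs and partner subunits intact, and one could dimerize with your chimera and supply a normal tail. KIF5A or KIF5C in a KIF5B knockout would be an example. Blot the IP for candidates and deplete any you find.

3. You are recovering membranes or a complex formed after lysis. Try 1% Triton X-100 and clear at 100,000 g for 30 minutes. To test for binding in the tube, mix lysate containing the chimera with lysate from separate cells expressing tagged adaptor.

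The quickest way to separate these is one IP comparing full-length motor, the chimera, a tipless motor with no module, and GFP fused to the module alone. Blot for the adaptor, light chains, paralogs and a peroxisomal membrane marker such as PMP70. If the tipless motor still binds, it's one of the first two causes, and depleting the associated subunits should tell you whether they provide the bridge. If only module-containing constructs bind, suspect membranes. Should that be inconclusive, send the IPs for mass spectrometry.

Quantify adaptor relative to recovered bait on unsaturated exposures, since a stubborn band can conceal a large reduction.

You may not need to eliminate it for the paper. Your imaging supports redirected transport, so you can report the residual association alongside the tipless control, provided you don't claim that adaptor binding is abolished.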